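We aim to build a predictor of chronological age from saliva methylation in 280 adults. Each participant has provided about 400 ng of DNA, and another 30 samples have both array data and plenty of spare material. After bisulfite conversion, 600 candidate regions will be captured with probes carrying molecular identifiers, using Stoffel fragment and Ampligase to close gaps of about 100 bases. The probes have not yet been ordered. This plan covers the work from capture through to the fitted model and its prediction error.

Only circles that contain a genomic insert carry methylation information, and they compete with empty and chimeric products. Raising dNTPs to suit the polymerase Km can reduce their share, leaving the age model with missing or noisy predictors. Low concentrations still supply enough material. Maximum demand is genome copies × targets × gap length, or about 3 fmol here, while 25 µL at 5 nM holds 125 fmol.

1. We will favor arms of about 28 nucleotides with low GC content and few CpGs, replacing CpG-dense regions where possible.
2. We will denature 100 ng of converted DNA with 25 pM of each probe, then hybridize for an hour at 54 °C and an hour at 50 °C.
3. Preheated mix will bring the reaction to 25 µL with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Filling will last 16 hours at 50 °C.
4. Support for these conditions is limited and varies between laboratories. Before using cohort DNA, we will therefore test the full panel on spare material at 5, 50 and 500 nM, crossed with 50 and 53 °C.
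5. We will sequence this pilot, since library concentration also counts empty circles. Reads will be classed as insert-containing, empty (under five bases between arms) or unrelated, and checked for arms from different probes. Among conditions with high insert fractions, we will adopt the one bringing the most targets to 20 reads.
6. We will collapse reads by molecular identifier and compare methylation with the array values.
7. We will capture the cohort, fit a penalized regression on reliably covered sites and estimate error in held-out participants.

The model must be feasible with roughly 300 regions, because about half the panel may be unusable. Indispensable markers will go to multiplex amplicon sequencing.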